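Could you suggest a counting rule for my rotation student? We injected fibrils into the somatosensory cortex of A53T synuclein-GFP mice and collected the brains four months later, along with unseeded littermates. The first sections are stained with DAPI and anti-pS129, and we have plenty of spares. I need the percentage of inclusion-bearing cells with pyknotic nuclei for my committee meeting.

The usual first choice is to count GFP and pS129 double positives. That understates death, because the small pS129-negative minority often lies in pyknotic cells. Have your student hide pS129, mark bright compact or flame-shaped GFP bodies against littermate thresholds, and add pS129 status afterwards. Divide pyknotic marked cells by all marked cells. The bias is poorly quantified, so compare positives with negatives yourself.

Stain the spares for GFAP and NeuN, and report each population separately. By four months, most hosts may be astrocytes, which survive with inclusions far longer than neurons.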